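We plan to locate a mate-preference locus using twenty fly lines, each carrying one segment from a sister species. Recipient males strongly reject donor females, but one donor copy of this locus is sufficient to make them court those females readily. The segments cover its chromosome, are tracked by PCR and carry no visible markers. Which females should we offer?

**Best answer:** Most people would worry about eye markers depressing courtship, but your flies have none.

More interesting is that you start from near-total refusal, and an outcome at its limit can conceal a large change underneath. Bacteria with a feeble replacement transporter can likewise survive selection, possibly because survival demands little. In courtship screens, a segment can shift preference while other cues probably keep rejection complete, which is why F1 females are sometimes substituted.

That masking requires rejection to persist once the relevant segment is present. Your locus removes it alone, so the lines you want will reveal themselves. Offer females of the two pure species, compare the targets within each line, and map the interval shared by lines that court donor females.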